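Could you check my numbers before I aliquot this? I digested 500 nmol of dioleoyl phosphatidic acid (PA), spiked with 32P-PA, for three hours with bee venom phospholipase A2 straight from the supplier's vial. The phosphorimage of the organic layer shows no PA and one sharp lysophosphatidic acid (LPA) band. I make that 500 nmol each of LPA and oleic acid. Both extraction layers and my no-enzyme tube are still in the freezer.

Writing 500 nmol could overstate your LPA and overlook a third lipid. Such enzyme preparations can carry apparent phosphatase activity, which splits LPA into unlabelled monoolein and water-soluble radioactive phosphate, leaving your image looking clean. Calculate the real amount by dividing the recovered LPA counts by your PA's decay-corrected specific activity. Re-extract the aqueous layer with butanol and compare the counts left behind with your control. Finally, look for monoolein beside a standard on a primuline-stained plate developed in hexane/diethyl ether/acetic acid, 60:40:1. If it appears, purify the LPA before aliquoting.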